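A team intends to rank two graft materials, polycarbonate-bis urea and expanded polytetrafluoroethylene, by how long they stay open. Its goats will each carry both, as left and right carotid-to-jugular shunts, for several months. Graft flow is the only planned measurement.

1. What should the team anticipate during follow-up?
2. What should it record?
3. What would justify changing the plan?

1. Within roughly a month, some goats with these bilateral shunts develop two narrowed jugulars and a swollen brain, requiring euthanasia. Graft flow alone can miss this.

2. Experience varies among labs, so the team should check its own goats, recording Doppler findings from both jugulars preoperatively and weekly, and neurological condition daily.

3. Narrowing of both veins, or signs such as dullness or head pressing, would justify it. Call the veterinarian immediately. Then try one graft per remaining goat and, because its safety advantage is undemonstrated, continue the same surveillance.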